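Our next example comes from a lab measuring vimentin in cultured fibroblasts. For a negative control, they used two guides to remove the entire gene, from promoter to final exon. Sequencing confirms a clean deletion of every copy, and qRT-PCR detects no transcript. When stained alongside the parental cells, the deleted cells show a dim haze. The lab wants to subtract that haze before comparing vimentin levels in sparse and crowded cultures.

Can they do that? Ask yourselves whether the control cells have any way of making the protein.

Some so-called knockouts do. When an edit merely destroys the start codon, or shifts the frame just behind it, the message can survive, and ribosomes can probably begin at a later in-frame ATG. Dim staining in such a line may be real, and you would need to compare it with an independent line lacking the transcript before using it as a blank.

But look at what this lab made. The whole gene is gone, the locus has been checked, and there is no detectable message. There is nothing left to translate. Their haze comes from sources such as autofluorescence and nonspecific antibody binding, which are exactly what a blank should capture.

So they should go ahead. They stain all the cultures together, image them at identical settings without saturation, and subtract the mean intensity of the deleted cells from each sample's mean. Then they compare sparse with crowded cultures. They have no need for another knockout line.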